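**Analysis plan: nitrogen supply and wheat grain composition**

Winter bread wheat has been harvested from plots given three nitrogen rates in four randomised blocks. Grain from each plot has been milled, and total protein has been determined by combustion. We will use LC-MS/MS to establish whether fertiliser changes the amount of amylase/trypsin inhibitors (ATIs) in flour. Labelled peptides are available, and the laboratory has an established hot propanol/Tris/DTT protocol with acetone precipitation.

ATI values arise from peptides released from whatever protein survives sample preparation, so they reflect recovery as well as flour content. The established protocol recovers bulk protein well but is expected to give lower ATI sums than ammonium bicarbonate. It offers no improvement for CM types and under-recovers 0.19, 0.53 and WASI, which could obscure a nitrogen response in those three.

We will therefore treat 50 mg flour with two successive 0.5 mL portions of 50 mM ammonium bicarbonate, pH 7.8, each for 30 minutes at room temperature. Pooled, vacuum-dried extracts will be redissolved in Tris (pH 8.5) and 1-propanol (1:1), spiked with labelled peptides, reduced, alkylated, dried and trypsinised overnight.

Because evidence for this preference is inconsistent across laboratories, replicate low- and high-nitrogen flours will first undergo both protocols, with each ATI compared separately. One protocol will then be used throughout, without conversion factors.

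Individual and summed ATIs will be modelled against nitrogen rate and block. We will report them per gram of flour and per total protein, since fertiliser also changes protein content.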